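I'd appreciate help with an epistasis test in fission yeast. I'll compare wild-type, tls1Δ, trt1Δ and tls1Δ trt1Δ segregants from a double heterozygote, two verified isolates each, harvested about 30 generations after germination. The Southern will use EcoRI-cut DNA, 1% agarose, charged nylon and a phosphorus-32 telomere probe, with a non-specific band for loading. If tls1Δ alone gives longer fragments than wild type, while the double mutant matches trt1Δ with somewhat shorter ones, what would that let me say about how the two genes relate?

Let's start with what the blot measures. EcoRI releases terminal fragments of roughly 1 kb in fission yeast, of which about 300 bp is telomeric repeat. A 1% gel resolves that range well. If losing tls1 lengthened telomeres without telomerase, for example through recombination, we would expect the double mutant to run longer than trt1Δ. If the lengthening needs telomerase, the two should match.

We should ask whether the telomerase-negative cells could already have lost their ends and circularised their chromosomes, which would make them match for an uninformative reason. At a rough loss of a few base pairs per division, 30 generations removes only part of the repeat tract, and survivors generally take over considerably later. Circular survivors would also lose the terminal telomere signal. We instead have somewhat shorter fragments that still hybridise, with the loading band to confirm comparable DNA, so we are looking at linear chromosomes partway through erosion.

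Could we be sampling too early for a tls1 effect to appear? The single mutant answers that, since it has already lengthened over the same interval. All the segregants also inherited their telomeres from the same diploid, so different starting lengths are unlikely to explain a pattern that follows genotype.

We can therefore say that trt1Δ is epistatic to tls1Δ for telomere length: the elongation in tls1Δ requires telomerase. That supports Tls1 normally restraining telomerase-mediated extension, with no detectable telomerase-independent lengthening at this stage. It does not establish that Tls1 acts directly on Trt1, because an effect through telomere proteins that control telomerase access would give the same result.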